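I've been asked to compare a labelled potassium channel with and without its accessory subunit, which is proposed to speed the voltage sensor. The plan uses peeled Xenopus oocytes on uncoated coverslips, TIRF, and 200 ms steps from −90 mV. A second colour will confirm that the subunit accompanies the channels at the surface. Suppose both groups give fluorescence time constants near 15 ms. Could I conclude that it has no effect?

A missing subunit would be the obvious objection, but the second colour answers it.

What bothers me is that both measurements come from membrane with restricted access to the bath. When charge has to travel along a narrow crevice, voltage builds gradually, and anything quicker than that build-up appears to move at about its pace. Different processes can then look identical.

Here the crevice is the seal between oocyte and glass, which could account for most of those 15 ms without showing at the electrodes. Sensors taking 2 ms and 6 ms might be hard to distinguish, and I'd dismiss a threefold acceleration.

For a null result to mean anything, I need a saline-rich polymer spacer under the membrane, shallow enough to keep it in the evanescent field. My instinct would be BSA, but that offers only a few nanometres. Large polyethylenimine provides a working cushion, even though I associate polycations with adhesion. I'll treat clean coverslips for half an hour with the 750 kDa material, about 8.6 mg/mL in saline, then rinse and keep them submerged. Di-8-ANEPPS responses from the underside should be several times faster than either sensor. If I can't get that margin, I'll make the comparison by cut-open fluorimetry.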